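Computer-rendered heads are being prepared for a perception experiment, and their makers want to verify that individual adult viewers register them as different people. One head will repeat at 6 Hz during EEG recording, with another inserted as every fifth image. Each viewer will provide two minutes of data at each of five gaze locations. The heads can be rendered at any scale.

The customary move is to render small, hoping gaze will stop mattering, but this sacrifices signal without evidently equalizing locations. The measured peak contains identity signal and background EEG, so z is the peak's excess over background divided by the noise SD. Shrinking reduces that excess while the noise remains. Five tests then compound the misses, and at 3° only about one viewer in seven clears them all. Therefore set face height to at least 0.117 times viewing distance, reaching the 6.7° plateau. For a single location, tentatively choose just below the nasion. Rendered faces may behave differently, so pilot them.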